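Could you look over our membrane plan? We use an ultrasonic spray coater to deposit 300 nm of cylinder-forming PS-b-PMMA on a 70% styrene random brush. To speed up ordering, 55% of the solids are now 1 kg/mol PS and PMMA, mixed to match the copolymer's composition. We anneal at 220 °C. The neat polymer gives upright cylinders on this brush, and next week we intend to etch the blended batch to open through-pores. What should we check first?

Check orientation before etching, because these cylinders probably lie flat. A brush that stands neat cylinders upright can do the opposite with so much short homopolymer present. The likely reason is that short chains seek the substrate, and horizontal cylinders let PS and its homopolymer cover your PS-rich brush. Lamellar blends, by contrast, should mostly stand upright, giving both homopolymers access. The evidence is narrow and comes from electrosprayed films, so cleave one of yours and image its full thickness by SEM. Commit the batch only if cylinders connect both surfaces.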